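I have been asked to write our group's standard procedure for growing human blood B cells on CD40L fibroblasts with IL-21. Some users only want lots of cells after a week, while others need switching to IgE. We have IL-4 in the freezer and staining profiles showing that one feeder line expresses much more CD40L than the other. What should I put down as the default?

My instinct is to give everyone both cytokines and the stronger line, but that pairing can be the worst for survival. IL-4 can cost cells at just 1 ng/mL, and abundant CD40L per feeder aggravates this.

I therefore need two recipes. For numbers, I'll specify 10 ng/mL IL-21 without IL-4. For IgE, I'll add IL-4 at seeding only, titrated from 0.1 ng/mL, with roughly 4,000 weaker feeders per 1,000 B cells in a 96-well plate.

Since expression levels are relative and the evidence is narrow, I'll first count live cells on both lines with and without IL-4.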